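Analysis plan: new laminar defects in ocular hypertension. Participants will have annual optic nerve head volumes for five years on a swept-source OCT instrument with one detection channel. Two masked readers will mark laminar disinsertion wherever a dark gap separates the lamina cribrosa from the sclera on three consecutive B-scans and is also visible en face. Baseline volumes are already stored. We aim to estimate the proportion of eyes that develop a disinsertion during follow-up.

The endpoint is a dark gap directly beside sclera, recorded through a single channel. Such a detector sees only light matching its reference polarization, even with a swept source. Birefringent scleral collagen alters that polarization, so an intact insertion can look dark across consecutive slices and en face. Our reading rule would accept this artifact, so every marginal gap, including those at baseline, will be verified.

1. We will rescan the eye with a dense volume on an instrument with polarization-diversity detection, balancing reference power between its two orthogonal channels.
2. From the complex signals E1 and E2, we will reconstruct a conventional-like image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|².
3. Where shadows obscure the lamina, both will be converted to attenuation images using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the summed intensity beneath the pixel, and Δ is axial pixel spacing. This conversion leaves birefringence artifacts in place.
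4. Readers will first find the original gap in the conventional-like image, so that a mismatched slice cannot pass for a vanished gap.
5. They will then make the deciding comparison with the identical polarization-independent slice. A gap that fills in will be scored as artifact. One that persists without shadowing will count toward the endpoint. Paired en face views will be used to check each verdict.

Gaps that cannot be rescanned will be reported as suspected defects, with birefringence artifact not excluded. We will name the device, tabulate these gaps apart from central holes, and recalculate incidence with increasing shares of them reclassified as intact.

We expect most gaps to persist. However, evidence on the artifact's frequency is thin, and it may differ between instruments, so we will report our own verification counts and apply no fixed correction.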